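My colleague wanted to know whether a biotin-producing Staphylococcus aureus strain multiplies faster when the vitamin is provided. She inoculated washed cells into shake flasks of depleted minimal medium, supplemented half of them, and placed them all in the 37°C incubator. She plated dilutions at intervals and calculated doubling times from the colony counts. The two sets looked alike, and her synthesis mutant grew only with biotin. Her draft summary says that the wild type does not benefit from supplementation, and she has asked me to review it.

The controls are sound, but the summary claims more than one temperature can show. A bacterium that makes biotin may gain nothing from a supply at its optimum and still grow considerably faster with it when cooler. This concerns the cells' physiology, so colony counts can miss the benefit just as optical density can.

The most useful change is to repeat the flasks at 30°C. If incubators are available, she should also run 37°C and a warmer setting. She should compare no biotin with 4 nM, keep the washed inoculum small and retain the mutant. Further starvation can wait.

Sampling must cover the slower culture. She can estimate the duration as lag + doubling time × log2(target count/starting count), expecting doublings to take hours. Fitting ln(CFU/mL) against time over the exponential phase then gives the doubling time as ln2/slope.

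Experience with this effect is inconsistent between labs, so she should confirm it with independent cultures. Meanwhile, the summary should read, "No benefit was detected at 37°C in this minimal medium."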